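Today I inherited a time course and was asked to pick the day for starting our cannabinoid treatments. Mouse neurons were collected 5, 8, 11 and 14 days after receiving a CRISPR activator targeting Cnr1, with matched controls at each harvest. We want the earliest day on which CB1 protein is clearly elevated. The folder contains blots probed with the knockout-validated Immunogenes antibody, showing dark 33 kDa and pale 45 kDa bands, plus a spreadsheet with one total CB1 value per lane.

Two bands have become one spreadsheet number, which could make me start too late. I expect activation to multiply the pale ~45 kDa signal by about two to five, leaving the dark ~33 kDa signal unchanged and dominating the total. Knockout validation only tells me they require Cnr1.

I'll measure each separately on unsaturated images, adjust for loading, and divide by its same-day control mean. I'll plot both but choose the day from ~45 kDa. Other groups' results are uneven, so I'll check that harvest with a different antibody.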